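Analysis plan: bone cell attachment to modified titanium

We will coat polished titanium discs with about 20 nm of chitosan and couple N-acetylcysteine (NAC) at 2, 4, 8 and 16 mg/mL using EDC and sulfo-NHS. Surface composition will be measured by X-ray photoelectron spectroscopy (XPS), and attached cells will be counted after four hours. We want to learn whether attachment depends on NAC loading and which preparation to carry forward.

Coating integrity will be assessed before discs are ranked by sulfur. On gold, chitosan about 14 nm thick thins when coupled with 8–20 mg/mL NAC. From 12 mg/mL, sulfur also rises severalfold, probably because part of the coating is lost and NAC binds the metal. Titanium may behave differently, so we will establish its limits directly.

1. Prepare spare discs at every concentration, using 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C. Include buffer-only discs and discs given the coupling reagents without NAC.

2. Measure the pH of each complete mixture at the start and during the hour, because chitosan dissolves in acid.

3. Measure dry thickness by ellipsometry, using an uncoated disc to model the metal and its oxide. Exclude conditions that are thinner than the buffer-only discs beyond replicate scatter. This is the main test, since on gold thinning can occur with no jump in sulfur.

4. Compare with the reagent-only discs as well. The reagents add roughly 3 nm to films on gold, and a similar gain here could conceal some loss.

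5. Exclude conditions showing clearly more titanium by XPS than the low-NAC discs. The 162 eV peak that warns of trouble on gold comes from sulfur bound to that metal, so its absence on oxide-covered titanium will not count as a pass.

6. Quantify loading on the remaining discs from the free-thiol peak at 164–165 eV, leaving out MES residue near 168 eV.

7. Relate cell counts to that loading, treating each disc as one replicate. Report excluded conditions separately, because their cells may be responding to coating loss.

We will begin with 4 mg/mL as a provisional condition and carry forward the intact preparation that best supports attachment.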